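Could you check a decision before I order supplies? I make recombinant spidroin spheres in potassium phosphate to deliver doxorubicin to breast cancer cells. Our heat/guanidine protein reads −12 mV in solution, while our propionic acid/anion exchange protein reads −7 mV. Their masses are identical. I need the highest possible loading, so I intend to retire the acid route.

Keep it until you have compared finished spheres, because assembly can reverse that ranking. Acid-extracted silk spared guanidine can give spheres roughly twice as negative, carrying upward of half again as much doxorubicin. The evidence is preliminary, so test yours.

Salt out both stocks side by side and read sphere zeta potential in 10 mM NaCl. Incubate 1 mg overnight in 1 ml of 25 µg/ml drug, and choose by supernatant depletion. Precipitation followed by guanidine thiocyanate should make the acid spheres smaller and smoother, but whether their charge and loading advantage survives is unknown.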